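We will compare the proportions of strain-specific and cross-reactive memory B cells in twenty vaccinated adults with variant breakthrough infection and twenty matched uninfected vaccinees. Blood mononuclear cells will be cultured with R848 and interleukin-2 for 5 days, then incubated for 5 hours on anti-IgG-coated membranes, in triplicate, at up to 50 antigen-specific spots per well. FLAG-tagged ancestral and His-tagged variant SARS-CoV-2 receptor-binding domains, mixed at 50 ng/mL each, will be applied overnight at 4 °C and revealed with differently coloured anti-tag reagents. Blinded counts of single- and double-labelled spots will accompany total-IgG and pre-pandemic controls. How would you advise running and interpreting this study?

I start with what a spot is: a patch of one cell's antibody, captured whatever its specificity, which lights up according to how much of each probe it retains. Two colours should therefore mean that one antibody recognises both strains.

Could one probe exclude the other? Each is at roughly 2 nM, and a spot contains a very large number of binding sites. With similar affinities, the probes share those sites and each signal falls by about half at worst, which should leave a clear double spot. Losing a colour would take a strong preference, roughly tenfold or more depending on the threshold. Some clones will be that biased, but they are meaningfully strain-preferring, and I would not expect wholesale misclassification. With only 50 specific spots per well, the probes should also remain in excess.

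What would I see if there were no cross-reactive cells? Chance overlap should give very few double spots at this density, but bleed-through or cross-binding detection reagents could give many. Single-probe wells receiving both detection reagents would expose that, while the pre-pandemic samples establish nonspecific background.

I would run the study as planned, balancing the groups across plates and matching time since last antigen exposure as closely as possible. On a few donors, I would confirm that each colour's count is similar with single and mixed probes, and swap the tags, before fixing thresholds. I would plate enough wells to collect roughly 100 or more specific spots per donor, then report ancestral-only, variant-only and double spots both as fractions of all specific spots and relative to total IgG spots. I expect mostly cross-reactive and ancestral-only cells, with a larger cross-reactive share after breakthrough and few variant-only cells. That would support recall of vaccine-primed memory, bearing in mind that these are proportions after culture and that binding does not establish neutralisation.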